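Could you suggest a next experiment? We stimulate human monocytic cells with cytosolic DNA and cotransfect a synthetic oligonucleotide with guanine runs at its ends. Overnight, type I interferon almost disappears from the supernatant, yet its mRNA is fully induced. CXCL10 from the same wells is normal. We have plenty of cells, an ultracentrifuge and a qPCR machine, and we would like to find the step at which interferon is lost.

The usual approach takes normal CXCL10 as proof of working protein synthesis and goes looking for an interferon export defect. Its flaw is that CXCL10 can keep being translated during a global shutdown, even as viability falls.

Make polysome profiling your main experiment. Prepare untreated cells, stimulus plus oligonucleotide, and stimulus plus an equal mass of a control with thymines replacing the terminal guanines. Measure viability in each.

At about eight hours, add 100 µg/ml cycloheximide, run cytosolic lysates through 10–50% sucrose gradients and record absorbance at 254 nm. Loss of polysomes indicates global shutdown.

Next, collect four fractions and spike each with equal foreign RNA before extraction and RT-qPCR. Calculate 2^(Ct_spike − Ct_target) and divide by that transcript's sum across fractions. If IFNB1 moves lighter and CXCL10 heavier, CXCL10 is escaping.

Do not substitute eIF2α or S6 phosphorylation blots, which can remain unchanged during shutdown. If translation proves normal, turn to protein stability, assay interference and secretion, using brefeldin A as a positive control for retention in lysates.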